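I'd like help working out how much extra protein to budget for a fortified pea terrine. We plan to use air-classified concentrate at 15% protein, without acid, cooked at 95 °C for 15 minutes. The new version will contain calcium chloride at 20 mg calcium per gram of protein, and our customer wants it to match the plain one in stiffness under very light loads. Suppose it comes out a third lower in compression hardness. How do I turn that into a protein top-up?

Hold off on the top-up, because the shortfall you want to correct may not exist. In pea gels made like yours, calcium cuts compression hardness while the small-strain modulus, G′, shows no clear change. Your customer's requirement concerns that modulus.

Cook plain and fortified replicates from one batch, look at their cut faces, and compare G′ at 1 rad/s inside the linear strain range. Tell the customer about the lower hardness in any case. If G′ holds, budget no extra protein for stiffness, and if it drops, reformulate against the measured gap in G′.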